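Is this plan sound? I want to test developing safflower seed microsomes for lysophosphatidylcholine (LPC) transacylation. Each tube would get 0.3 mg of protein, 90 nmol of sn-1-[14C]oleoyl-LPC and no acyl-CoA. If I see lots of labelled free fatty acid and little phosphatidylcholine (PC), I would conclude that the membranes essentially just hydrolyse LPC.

You could miss transacylation that is really there. These membranes make mainly PC at LPC doses near their own content, but a large excess can give mainly fatty acid, although the evidence for that is slim.

Measure their LPC and match it, probably with about 3 nmol per tube. Compare that with ten times as much and your 90 nmol, stopping before substrate runs out. Count diacylglycerol too, since it probably comes from new PC, and report totals with and without it. If the split changes, base your conclusion on the matched dose.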